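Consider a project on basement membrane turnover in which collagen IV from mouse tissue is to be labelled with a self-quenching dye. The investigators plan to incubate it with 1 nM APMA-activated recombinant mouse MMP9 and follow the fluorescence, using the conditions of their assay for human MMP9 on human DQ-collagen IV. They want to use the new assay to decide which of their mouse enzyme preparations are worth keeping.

A quick verdict from this assay could send active enzyme to the waste bin. On human DQ-collagen IV, mouse MMP9 at about 1 nM is expected to give no usable signal even when it cleaves gelatin, although human MMP9 works at that dose. It is not known whether the same holds on mouse collagen IV, so the new substrate needs a check before it is used to judge anything.

Run human and mouse enzymes at 1 nM on the labelled collagen and on 25 µg/ml DQ-gelatin, with no-enzyme blanks for each. Include human enzyme on human DQ-collagen IV to confirm that the established assay works. Add a mouse dose that matches or exceeds the human enzyme's initial gelatin rate, since cleaving gelatin does not by itself show equal activity. Read gelatin over 30 minutes and collagen after three hours at 37°C.

If a mouse dose cleaves the new collagen, use that dose. Reactivate or replace a preparation that cleaves neither substrate. If only gelatin is cleaved, keep the enzyme and grade the preparations on gelatin.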